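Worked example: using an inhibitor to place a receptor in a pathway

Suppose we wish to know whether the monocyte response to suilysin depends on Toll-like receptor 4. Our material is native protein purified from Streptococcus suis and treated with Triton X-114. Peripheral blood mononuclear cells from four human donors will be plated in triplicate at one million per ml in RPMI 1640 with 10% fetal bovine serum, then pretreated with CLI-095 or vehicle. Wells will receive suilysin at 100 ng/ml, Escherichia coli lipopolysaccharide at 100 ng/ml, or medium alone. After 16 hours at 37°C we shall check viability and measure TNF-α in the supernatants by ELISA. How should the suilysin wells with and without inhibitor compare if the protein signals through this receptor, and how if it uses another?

CLI-095 blocks signalling from the intracellular domain of TLR4, so it should suppress the response to any agonist of that receptor. This includes contaminating endotoxin, which could stimulate monocytes at roughly tens of picograms per ml, or a few hundredths of a percent of the protein by mass. However, S. suis is Gram-positive and makes no lipopolysaccharide, and Triton X-114 extraction removes most of any introduced during purification. Contamination is therefore an unlikely explanation, and an endotoxin assay of the final stock would check it.

Suilysin also forms pores, so cell death could reduce TNF-α. At about 2 nM in serum-containing medium, extensive killing is unlikely, and the viability check would reveal it.

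If suilysin signals through TLR4, it should raise TNF-α in vehicle-treated wells, and CLI-095 should bring this down towards the medium-only level in each donor. If it uses another receptor, TNF-α should be similarly raised with and without inhibitor, while partial suppression would suggest a mixed contribution. In each case, the lipopolysaccharide response should be strongly inhibited and viability preserved. Suppression would show dependence on TLR4 signalling, without establishing direct binding.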